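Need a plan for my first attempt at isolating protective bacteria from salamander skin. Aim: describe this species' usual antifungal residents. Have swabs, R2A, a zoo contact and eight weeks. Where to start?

Start by finding wild salamanders, because captivity changes skin communities and zoo animals may not carry the usual residents. Ask your zoo contact for a field partner with permits and ethical approval.

1. In weeks 1 and 2, practise on zoo animals, then sample 15 to 20 wild ones across three sites. Change gloves between animals, rinse each with sterile water to remove transients, and take two swabs. Disinfect boots between sites.
2. Plate one swab that day on R2A, undiluted and at 1:10 and 1:100, alongside a blank. Freeze the other. Incubate at 18 to 20 °C for up to two weeks.
3. In weeks 3 and 4, purify each morphotype per animal and freeze in 20% glycerol at −80 °C.
4. In weeks 5 and 6, identify isolates by 16S sequencing and test their filtered supernatants against Batrachochytrium dendrobatidis for seven to ten days, with growth and killed controls. Arrange a chytrid lab now, or fall back on plate challenges against a local mould.
5. Use the last fortnight for repeats and for scoring prevalence. Inhibitors recurring across animals and sites are your likely residents, which sequencing the frozen swabs can support.

If wild access falls through, use the same protocol at the zoo and describe the results as that captive population's bacteria.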